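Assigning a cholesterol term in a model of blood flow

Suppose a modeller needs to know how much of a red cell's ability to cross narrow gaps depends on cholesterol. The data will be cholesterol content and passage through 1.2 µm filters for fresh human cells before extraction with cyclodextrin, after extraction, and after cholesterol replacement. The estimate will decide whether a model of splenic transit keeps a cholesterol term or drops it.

Most people would first check that cholesterol is back to normal, then take the fraction of passage regained as cholesterol's share of the effect. That calculation assumes that replacing the lipid rebuilds the original membrane.

The assumption fails. At room temperature, 30 minutes in 0.9 mM methyl-β-cyclodextrin followed by 60 minutes in 3.5 µg/mL cholesterol-loaded cyclodextrin returns content to normal. However, the cholesterol-enriched rim domains remain absent, and passage improves little or not at all. The modeller would obtain a share near zero from cells whose cholesterol distribution had never been restored.

The data must therefore qualify as a rescue before they enter the model.

1. Divide each fresh sample four ways: untreated, depleted, repleted, and exposed to a cyclodextrin–cholesterol mixture that does not alter content.
2. Determine content and passage for every portion.
3. For each quantity separately, calculate recovery as R = (repleted − depleted) / (untreated − depleted).
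4. Inspect the mixture control. Poor passage here points to the reagent or handling, and the run should be repeated once that is corrected.
5. Count the experiment as a rescue only if both values of R equal one within replicate scatter.

The regimen above gives R near one for content and near zero for passage. This shows that low total cholesterol does not account for the lasting defect. It leaves open whether the missing domains are responsible or some other change is, such as loss of phospholipid. A different replacement dose or time is the first thing to explore, with rim and central domains counted separately in live cells to see whether they return along with passage.

If a regimen brings both quantities back, use its data to inform the cholesterol term. If only content returns, report that filterability was not restored, and leave the term undetermined instead of setting it to zero.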